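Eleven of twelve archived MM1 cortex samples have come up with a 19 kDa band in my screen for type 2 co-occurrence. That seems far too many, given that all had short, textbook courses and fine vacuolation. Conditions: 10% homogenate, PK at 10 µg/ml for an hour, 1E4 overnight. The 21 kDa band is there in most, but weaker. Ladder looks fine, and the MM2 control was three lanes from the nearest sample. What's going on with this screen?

You are almost certainly underdigesting. At 10 µg/ml PK, type 1 alone can give a dominant 19 kDa band with 1E4, possibly because it favours a shorter fragment that more enzyme destroys. This screen therefore cannot establish type 2, even provisionally.

1. Rerun the existing digests with 3F4, which should show dominant type 1.
2. Digest three samples, plus pure MM1, MM2 and non-CJD controls, with fresh PK at 10, 50, 100, 200 and 400 µg/ml for an hour at 37 °C, and probe with 1E4 and 3F4 in parallel. Artefact should give way to 21 kDa while true type 2 persists. Hold pH constant, as PK is less active at 6.9 than at 8.
3. Rescreen all twelve at a dose that clears the MM1 control's lower band and the non-CJD lane but preserves MM2, normally 50 µg/ml or more.

A few may keep both bands, since focal co-occurrence is common. Check those for confluent vacuoles and perivacuolar PrP in adjacent blocks.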